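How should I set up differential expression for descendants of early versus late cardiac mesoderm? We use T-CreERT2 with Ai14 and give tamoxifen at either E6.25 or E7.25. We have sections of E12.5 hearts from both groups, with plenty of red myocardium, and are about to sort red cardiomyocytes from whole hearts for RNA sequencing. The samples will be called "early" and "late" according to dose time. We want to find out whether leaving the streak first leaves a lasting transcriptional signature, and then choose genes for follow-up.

Fix the sample definitions before you sequence, because your "early" pool probably contains many late cells. Tamoxifen keeps working for at least a day, and the cohorts leave only hours apart. T is weaker in the earlier, ventricular progenitors, so an early dose can label atrial and outflow myocardium roughly three times more completely. Your comparison would share late descendants between both pools and dilute the signal you want.

The most useful step is to identify cohorts by their loss of label. Mate for two hours, call that E0, and stage parallel litters morphologically. Give 0.08 mg/g to separate litters at E6 plus 8 hours, E7 plus 7 hours and E7 plus 11 hours. At E12.5, calculate labelled myocardial area over total myocardial area for each region, comparing within hearts. Whichever region fades first as dosing is delayed came from the earliest cells. Low coverage at one dose does not establish a small contribution.

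Alongside this, stain streak-stage and bud-stage embryos in one batch for the oestrogen receptor domain and measure nuclear intensity under identical settings. The evidence linking Cre level to efficiency is correlative, so check whether the two track together in your colony. Establish onset with nuclear Cre and PCR for the recombined allele, and estimate minimum persistence by dosing before T appears.

For the early sample, use Foxa2-CreERT2 induced at E6 plus 21 hours. Confirm in E12.5 sections that the atria are spared. Dissect away the outflow tract, which also labels, as do endoderm and axial mesoderm. Plan to pool hearts, since only around a tenth of ventricular myocardium will be red and some hearts will have none. Moving your T dose to E5 would give few cells with no assurance of purity, and lowering it is equally unproven.

For the late sample, use a T dose that largely spares the ventricles. Sequence independent pools, and remember that chamber identity will differ too, so a differentially expressed gene does not by itself demonstrate memory of exit time.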